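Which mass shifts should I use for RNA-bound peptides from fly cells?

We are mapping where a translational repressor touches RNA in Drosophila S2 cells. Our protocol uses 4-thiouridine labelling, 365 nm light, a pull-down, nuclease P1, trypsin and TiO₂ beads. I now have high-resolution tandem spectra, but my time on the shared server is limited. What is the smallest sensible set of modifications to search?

These peptides arise when UVA couples 4-thiouridine to an amino acid, with loss of H₂S, and P1 trims away the surrounding RNA. Since P1 leaves 5′-monophosphates, you would predict +306.0253 Da. Yet the commonest species recovered from TiO₂ can have a second phosphate on that one nucleotide, possibly through dinucleotide breakdown.

Your minimum is therefore two masses: +306.0253 Da and +385.9916 Da (4-thio-UMP − H₂S + HPO₃). Spending server time on intact dinucleotides will not retrieve the latter.

Set both as cleavable on any residue, allow at least two missed cleavages, and omit protein phosphorylation. Run one file with a broader list first to see your own distribution, because the evidence is thin and comes from yeast.

Bear in mind that the lighter adduct on a phosphopeptide mimics the heavier one exactly. Seek several fragments excluding phosphate on serine, threonine and tyrosine, and process a matched sample with lambda phosphatase. Ordinary phosphopeptides, searched separately, should mostly disappear, while a phosphate on the nucleotide should remain.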